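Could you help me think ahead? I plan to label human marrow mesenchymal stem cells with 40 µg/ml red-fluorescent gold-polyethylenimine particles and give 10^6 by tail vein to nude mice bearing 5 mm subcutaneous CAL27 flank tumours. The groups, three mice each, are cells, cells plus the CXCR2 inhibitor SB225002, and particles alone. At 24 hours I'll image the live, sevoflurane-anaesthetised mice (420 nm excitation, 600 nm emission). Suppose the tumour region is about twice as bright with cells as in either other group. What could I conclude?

Suppose we announce homing and turn out to be wrong. What could have slipped past our controls?

We might have imaged autofluorescence, since 420 nm light excites skin and tumour porphyrins and penetrates poorly. But all three groups have the same skin and tumour type. To fool us, background would have to double only in mice given cells without inhibitor, which is unlikely with comparable, unulcerated tumours. Shared background actually shrinks the ratio, and a pre-injection image would let us subtract it.

Alternatively, the label might have arrived without its cells. Many injected stem cells lodge and die in the lungs, and host phagocytes can inherit their particles, a route that free particles don't fully mimic. However, that label would be dispersed, largely towards liver and spleen, and enough would have to reach the tumour within a day to double its brightness. That is possible, but a less likely main source. Human-specific staining of tumour sections would check it.

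We could reasonably conclude that the cells deliver label to the tumour region and that SB225002 reduces this, supporting CXCR2-dependent homing. Twice the brightness doesn't mean twice the cells, and systemic inhibition doesn't tell us whether the relevant CXCR2 is on stem cells or host cells.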